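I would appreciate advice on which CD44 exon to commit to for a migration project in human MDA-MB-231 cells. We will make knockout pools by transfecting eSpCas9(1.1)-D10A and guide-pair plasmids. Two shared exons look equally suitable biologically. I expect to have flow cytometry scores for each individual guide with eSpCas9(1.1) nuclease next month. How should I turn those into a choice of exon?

The usual choice would be the exon with two high-scoring guides, but that overlooks weak guides that work well once paired under D10A. An exon with just one good cutter remains a candidate.

In both exons, match strong guides with opposite-strand neighbors, including weak ones, within about 100 bp and with PAMs outward. Measure CD44 loss using eSpCas9(1.1)-D10A, equal total DNA and a non-targeting control. Though never formally weighed against picking nuclease winners, this uncovers usable pairs that they omit. Commit to the exon whose best pair gives the most knockout.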